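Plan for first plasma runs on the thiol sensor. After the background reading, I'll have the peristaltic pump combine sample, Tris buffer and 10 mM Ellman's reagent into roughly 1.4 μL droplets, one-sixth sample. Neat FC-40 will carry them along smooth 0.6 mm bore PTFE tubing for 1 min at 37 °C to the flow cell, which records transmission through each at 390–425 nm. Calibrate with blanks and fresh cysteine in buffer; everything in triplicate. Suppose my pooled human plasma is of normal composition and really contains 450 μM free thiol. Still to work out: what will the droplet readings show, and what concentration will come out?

Your calibration cancels incomplete mixing only if plasma and buffer droplets mix alike. Each droplet is about 5 mm long, while small molecules diffuse only roughly 0.25 mm in a minute, so you depend on internal circulation.

Cysteine droplets have clean, mobile interfaces and should circulate well. Plasma droplets contain roughly 12 mg/mL protein, far more than is needed to coat them, and neat FC-40 has no surfactant to prevent this. The adsorbed film resists surface flow and suppresses circulation, and smooth tubing does little to compensate. Plasma can therefore remain partly segregated from reagent.

Albumin's thiol also reacts more slowly than cysteine. That should matter little in warm, well-mixed millimolar reagent, but delayed mixing uses up the available minute.

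I expect flat, reproducible transmission plateaus from the standards, but sloping or irregular profiles from plasma, reflecting uneven colour and refractive index. The calculated concentration will be unreliable and probably below 450 μM, although reading a concentrated region could give a high value. Add mixing that deforms the droplets, such as constrictions in the tubing, or try a protein-resistant fluorosurfactant. Then confirm that plasma profiles are flat and agree with the same mixture premixed off-line.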